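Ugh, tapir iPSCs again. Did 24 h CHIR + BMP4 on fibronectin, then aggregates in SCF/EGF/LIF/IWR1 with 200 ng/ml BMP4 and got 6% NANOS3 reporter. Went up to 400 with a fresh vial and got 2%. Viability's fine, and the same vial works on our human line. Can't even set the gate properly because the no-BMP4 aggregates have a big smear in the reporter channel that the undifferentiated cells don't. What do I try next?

Try less BMP4, including none. That smear may be your best PGCLC population. After CHIR plus BMP4 preinduction, some lines need no more BMP4 and are suppressed by it, which fits your drop at 400. This isn't established for tapir, so check the smear first.

Sort bright, smear and negative cells from the no-BMP4 aggregates for NANOS3, SOX17, PRDM1, TFAP2C, OCT4 and SOX2 qPCR. PGCLCs should express the first five with reduced SOX2, unlike cells with a leaky reporter. Autofluorescence is also common in aggregates, so run parental cells without the reporter through the same induction, add a viability dye, and plot the reporter against a neighbouring empty channel. Autofluorescence falls on the diagonal, so gate the cells that leave it. Set gates on these and undifferentiated cells, never the reporter line's no-BMP4 aggregates, then reanalyse your old files.

Next, keep the preinduction and compare 0, 10, 50, 100 and 200 ng/ml in the aggregates, replicating zero fully. Read on day 4, and count positive cells per aggregate as well as percentages. Adding 250 nM LDN193189 instead of BMP4 tests whether they still need BMP signalling. Recheck your best dose with and without IWR1.

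If every dose is poor, the cells may be missing their competent window. Compare 12, 24 and 36 hours in your current mix and in CHIR (3 µM) plus Activin A (50 ng/ml) without BMP4, keeping aggregate BMP4 for the latter. If everything stays low, try another clone or maintenance medium.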